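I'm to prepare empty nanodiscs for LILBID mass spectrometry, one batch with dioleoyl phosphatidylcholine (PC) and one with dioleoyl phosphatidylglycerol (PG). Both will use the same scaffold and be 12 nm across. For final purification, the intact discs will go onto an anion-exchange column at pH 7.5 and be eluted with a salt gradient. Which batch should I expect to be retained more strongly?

Scaffold charge can't confuse the comparison, since the protein is the same.

I'm about to predict sticking from charged groups, which can mislead when the partner touches a different part of the molecule. That is probably why, after LILBID disruption, the tail-hugging scaffold keeps nearly equal numbers of dioleoyl PC, PG and phosphatidylserine. There, lower counts come from smaller discs or short saturated PG, while PC stays high.

But that failure needs the headgroups to be away from the contact. My binding partner is a positively charged resin, and intact discs present both headgroup-covered faces to it. Ordinary electrostatics applies.

I'll expect the PG discs to elute at higher salt, and run the usual gradient.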